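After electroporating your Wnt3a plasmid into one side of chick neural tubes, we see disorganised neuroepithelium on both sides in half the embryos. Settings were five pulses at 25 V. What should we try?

Damage on both sides most likely comes from the electroporation itself. Try five 50 ms pulses at 15 to 18 V, with electrodes about 4 mm apart, clear of the embryo and well covered in saline. Inject gently with a fine needle, since overfilling also disrupts both walls.

Wnt3a is secreted and mitogenic, so it could also affect the opposite side. Run empty vector and Wnt3a at both voltages, with GFP, plus embryos injected without pulses. Disorganisation with empty vector implicates the pulses, unless unpulsed embryos show it too, which points to injection.

If only Wnt3a does it, titrate down to 0.25 to 0.5 µg/µl using an endotoxin-free prep. Should you need strictly one-sided activation, stabilised beta-catenin acts cell autonomously.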